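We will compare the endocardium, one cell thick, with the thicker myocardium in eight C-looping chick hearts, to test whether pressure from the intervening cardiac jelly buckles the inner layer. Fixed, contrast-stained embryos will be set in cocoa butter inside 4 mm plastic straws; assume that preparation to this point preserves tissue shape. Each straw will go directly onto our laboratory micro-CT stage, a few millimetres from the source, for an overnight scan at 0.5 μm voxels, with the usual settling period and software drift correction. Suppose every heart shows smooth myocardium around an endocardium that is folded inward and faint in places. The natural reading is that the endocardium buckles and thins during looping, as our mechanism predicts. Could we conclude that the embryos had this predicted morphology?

Shape is preserved up to mounting, so any artifact must arise during the scan. Voxels of 0.5 μm should sample a cell layer a few micrometres thick, although its thinnest stretches could look faint through partial-volume averaging. Settling and drift correction address movement of the specimen as a whole, but cannot undo deformation within it.

Preventing that deformation depends on the cocoa butter staying rigid. Cocoa butter softens in the upper twenties Celsius and melts by about 35 °C, with rapidly set forms melting lower still. An X-ray source gives off heat, and the straw will sit millimetres from it overnight. A 4 mm straw equilibrates within minutes, and no specimen temperature is given, so softening is a real risk that a settling period would not remove.

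If the support softens, the embryo can sag or shift. The thick myocardium could keep a smooth outline while the thin, weakly supported endocardium folds. Movement of only a few micrometres would also smear that layer into faintness while leaving the thicker wall clear. The artifact could therefore mimic both predicted features. Agreement across eight hearts would not exclude it, since all share the same mounting and exposure, and faintness is not in itself a measurement of thickness.

These scans alone would not establish that the embryos had the predicted morphology. Before scanning the hearts, log the temperature in a dummy straw overnight at the same position, adding cooling or distance as needed to keep it near 20 °C. Then bracket each long scan with short ones, and attribute folds or measured thinning to the embryo only if the layer's shape is present at the start and unchanged at the end.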